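An intermediate sign flatters a procedure when something later can still fail.

Permeabilized murine leukemia virus particles, for instance, can keep their protein cores intact while copying little RNA into DNA. GTP stabilizes the cores, yet cannot restore synthesis as ATP does, for unknown reasons. Counting cores overstates activity.

Likewise, the LOVTRAP system releases a protein from mitochondria under blue light. Its sensor resets promptly in darkness, but the protein may stay loose, probably partly because its anchor clumps. In both cases, a satisfied prerequisite conceals an unfinished job.

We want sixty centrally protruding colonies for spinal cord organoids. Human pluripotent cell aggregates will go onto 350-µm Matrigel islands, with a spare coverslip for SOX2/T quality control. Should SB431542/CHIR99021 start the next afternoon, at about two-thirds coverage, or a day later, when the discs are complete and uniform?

Our stain corresponds to the intact core or reset sensor, and protrusion to the finished job. Both schedules would probably pass quality control. Yet experience, mainly with one line, is that full islands make mostly domes, usually with correct SOX2 centers and T edges. Take the earlier start.

1. Induce when most islands are at least half covered and still show bare matrix. If they are full, reseed fewer cells.
2. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, renewing daily.
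3. Accept batches on side views showing a protrusion above a flat base.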